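A virologist would naturally assume that equal counts of antiviral particles mean equal protection. But batches of influenza-derived interfering particles can count normally and protect poorly, probably because many particles lack the genome segment responsible. A count that omits a requirement overstates function, however often it is repeated.

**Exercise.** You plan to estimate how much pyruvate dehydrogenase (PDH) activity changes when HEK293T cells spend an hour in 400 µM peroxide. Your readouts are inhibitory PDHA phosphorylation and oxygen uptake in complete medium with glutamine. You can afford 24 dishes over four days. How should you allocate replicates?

**Solution.** Both readouts are stand-ins, and replication cannot reveal a failure to which they are blind. Dephosphorylated complexes are the counted particles, and a functioning DLAT subunit is the overlooked segment. More blots could merely narrow the error bars around a false activation.

Peroxide most likely reduces activity, since oxidation of three DLAT cysteines can override dephosphorylation, even while glutamine lifts oxygen uptake. This is not seen uniformly across laboratories, so spend your replicates checking it.

Run three treated and control pairs daily: one for mitochondrial PDH activity, one for blotting, and one for respiration with and without glutaminase inhibition. Treat days as replicates. Unlike a missing segment, oxidation can be reversed during preparation, so isolate mitochondria with phosphatase inhibitors and omit reductants.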